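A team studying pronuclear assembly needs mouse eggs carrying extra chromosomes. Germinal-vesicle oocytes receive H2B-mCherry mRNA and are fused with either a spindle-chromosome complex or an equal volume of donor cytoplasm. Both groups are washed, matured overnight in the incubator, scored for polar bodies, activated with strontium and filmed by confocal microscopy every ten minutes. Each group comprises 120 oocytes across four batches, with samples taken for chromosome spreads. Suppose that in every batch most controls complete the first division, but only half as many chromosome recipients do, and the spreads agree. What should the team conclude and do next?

The deficit is reproducible and follows the spindle-chromosome complex. Fusion injury, added volume and mRNA toxicity are poor explanations because the controls share them, while strontium and confocal illumination come after scoring. The spreads also exclude the possibility that recipients divided normally and their polar bodies were simply missed.

However, spreads and polar body counts describe the same moment, so their agreement cannot distinguish an oocyte that will never divide from one that has not divided yet. Recipients must attach more kinetochores using largely the same stock of spindle proteins, and a few unattached kinetochores can slow cyclin B destruction. A modest extra load could therefore postpone anaphase by hours, whereas a large one might prevent it altogether. Scored much earlier, both groups would appear blocked, and scored later, they might converge. That some recipients finish makes delay plausible, although overnight culture already allows some slack and lasting arrest remains possible.

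The distinction matters for the pronuclear work. Activation at a fixed hour risks discarding usable eggs and selecting those that received or retained the fewest extra chromosomes. It could also catch recipients just after polar body extrusion, when they respond poorly to strontium, so that immaturity would masquerade as defective pronuclear assembly.

The team should conclude only that the transfer reduces completion of meiosis I by the scoring time. In the next batch, both groups should be filmed gently through maturation using the existing H2B-mCherry label, continuing about six hours beyond the usual cutoff. If recipients catch up, the method can be kept, with eggs activated at a matched interval after polar body extrusion. If their completion levels off well below that of the filmed controls, arrest becomes the better reading and the transfer should move to metaphase II eggs.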